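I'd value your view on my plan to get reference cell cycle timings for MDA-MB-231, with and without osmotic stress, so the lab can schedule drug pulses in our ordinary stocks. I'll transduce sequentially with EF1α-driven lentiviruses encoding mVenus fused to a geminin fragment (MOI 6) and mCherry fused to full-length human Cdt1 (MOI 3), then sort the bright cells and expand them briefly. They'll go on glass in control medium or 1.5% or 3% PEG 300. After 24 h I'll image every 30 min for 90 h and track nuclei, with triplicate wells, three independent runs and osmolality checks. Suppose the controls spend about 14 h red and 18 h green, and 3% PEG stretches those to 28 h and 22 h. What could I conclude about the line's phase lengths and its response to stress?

The detail that concerns me is the full-length Cdt1. Lentiviral insertions average out in a pooled population, and fluorescent tags are usually tolerated, but Cdt1 is an active replication licensing factor. Standard FUCCI uses a fragment, such as residues 30–120, to retain timed degradation without that activity. Excess intact Cdt1 can alter licensing and S-phase entry, provoke re-replication and activate damage checkpoints. The usual geminin fragment lacks the region that would restrain it.

Endogenous geminin and proteolysis offer some protection, but EF1α expression, multiple integrations and sorting bright cells all favour a large excess. A shift of several hours is plausible and would misplace your pulses, even with a normal-looking 32 h cycle. Your controls all carry the construct, so they cannot reveal this. Intact Cdt1 can also reaccumulate in G2, complicating the colour boundaries.

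You could conclude that PEG lengthens these engineered cells' cycle from 32 to 50 h, mainly in the red interval. Neither the phase lengths nor the size of that response can be assigned to your ordinary stocks. I would rebuild with Cdt1(30–120), sort moderate expressers, and check against parental cells using EdU pulse-chase, DNA content and doubling time, with and without PEG, before scheduling pulses.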